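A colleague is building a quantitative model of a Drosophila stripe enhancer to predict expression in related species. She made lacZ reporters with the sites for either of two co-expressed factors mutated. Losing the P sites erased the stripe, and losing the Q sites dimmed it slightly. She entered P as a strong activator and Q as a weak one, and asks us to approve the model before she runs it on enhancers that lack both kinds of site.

Build a reporter lacking both sets of sites before fixing either sign in the model. The P sites may serve to stop Q from repressing. Q would then look harmless, or even mildly helpful, whenever those sites are intact. Your model would predict silence for enhancers that could actually make a good stripe.

Stain all four reporters in one batch and divide each stripe's signal by a co-stained reference. Calculate Q mutant minus wild type, then double mutant minus P mutant.

You already expect the first difference to be slightly negative. If the second is clearly positive, model Q as a repressor whose action the P sites block, allowing that P may also activate. If the double stays blank, P can remain a provisional activator, although it might oppose a repressor you have not tested. Give little weight to the dimming, since small decreases can depend on the fragment cloned.

Check also that the edits spare overlapping sites, particularly if a restored stripe is wider. Until the double is scored, mark both signs as unknown.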